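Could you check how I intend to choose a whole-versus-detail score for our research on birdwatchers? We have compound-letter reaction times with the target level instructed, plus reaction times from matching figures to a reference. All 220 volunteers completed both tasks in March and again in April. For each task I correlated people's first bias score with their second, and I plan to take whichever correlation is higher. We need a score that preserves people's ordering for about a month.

Your plan is sound. Rankings can mislead when agreement between halves of one sitting stands in for agreement across days, because temporary states influence both halves and tasks differ in stability. Your scores come from March and April, so the correlations already include change over the interval you care about.

Inspect both scatterplots for outliers. Then resample volunteers with replacement, keeping each person's four scores together, and obtain a 95% interval for the difference between correlations. Choose the higher one if the difference is clear, and otherwise choose whichever task better fits your question.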